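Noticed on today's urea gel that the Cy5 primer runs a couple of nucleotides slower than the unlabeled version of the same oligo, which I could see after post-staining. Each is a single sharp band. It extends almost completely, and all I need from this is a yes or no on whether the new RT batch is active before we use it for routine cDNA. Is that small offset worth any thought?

No, that offset is expected. Cy5 adds bulk and changes the oligo's charge-to-mass ratio, so a labeled primer commonly runs as if it were a few nucleotides longer. A single sharp band gives no reason to suspect the primer, and nearly complete extension means yes, the new RT batch is active. Go ahead and use it for routine cDNA at your usual amount.

If you ever need exact product sizes, compare against Cy5-labeled markers, since the products carry the dye too.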